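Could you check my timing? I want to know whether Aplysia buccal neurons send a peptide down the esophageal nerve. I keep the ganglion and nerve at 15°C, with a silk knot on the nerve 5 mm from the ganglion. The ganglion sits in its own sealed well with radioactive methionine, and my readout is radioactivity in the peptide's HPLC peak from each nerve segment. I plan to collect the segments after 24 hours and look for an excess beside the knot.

The usual approach seeks buildup after a day, which can fail with immunostaining. Axons already contain stainable peptide, and the useful signal may be fading of the disconnected segment after three days. You, however, are counting newly made peptide, labeled only in the ganglion. The nerve starts without label, so nothing needs to fade, and fast transport covers 5 mm within hours. Collect at 24 hours as planned and compare segments of equal length. Labeled peptide piled against the ganglion side of the knot shows export from the ganglion.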